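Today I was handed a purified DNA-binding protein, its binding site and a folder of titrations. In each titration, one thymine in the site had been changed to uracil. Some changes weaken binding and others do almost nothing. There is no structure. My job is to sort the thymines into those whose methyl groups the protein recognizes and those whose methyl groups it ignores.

Affinity reports only a complex's net energy, so a lost contact could be hidden by a rearrangement that repays it. I therefore cannot classify the quiet positions yet. At each, I will measure C:G against 5-methyl-C:G alongside the original pair, in replicate. I also need DNase I patterns for thymine, uracil and methylcytosine DNA, first free and then saturated. Differences confined to bound lanes indicate an altered complex. Wherever methylation rescues binding and the footprint looks normal, I will list recognition as supported, whatever uracil showed. Until then, those positions stay unresolved.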